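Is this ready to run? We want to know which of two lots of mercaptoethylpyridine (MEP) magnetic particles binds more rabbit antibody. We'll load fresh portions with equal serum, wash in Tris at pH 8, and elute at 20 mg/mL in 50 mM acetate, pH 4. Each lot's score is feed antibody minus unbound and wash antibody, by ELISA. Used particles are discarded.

Your last step puts a column eluent into a crowded tube. Without fresh liquid flowing past, a solid can retain much of its load, so an eluate can understate what was captured. With MEP at your concentration, 50 mM acetate can release under a fifth of the antibody, whereas 0.5 M releases about three quarters, less cleanly. Lowering the pH may not help. Labs report mixed results, so check release if a later project depends on yield.

Your score, however, uses only samples collected before the acetate goes in. Antibody may well stay on the particles, but it cannot change those numbers, and nothing is reused. Run the plan with the eluent you have, assay feed, unbound and wash fractions, and rank the lots by subtraction.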